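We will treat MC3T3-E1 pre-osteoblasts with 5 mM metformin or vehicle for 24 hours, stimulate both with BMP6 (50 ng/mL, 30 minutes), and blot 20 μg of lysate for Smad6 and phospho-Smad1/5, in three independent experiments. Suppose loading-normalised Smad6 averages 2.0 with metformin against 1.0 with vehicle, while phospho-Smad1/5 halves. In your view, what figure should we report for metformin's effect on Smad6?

Let's draw the two arms. One gets metformin for 24 hours and the other gets vehicle, and then both get the same BMP6 for 30 minutes. Smad6 is normalised to loading, so the comparison we have is 2.0 divided by 1.0.

Before accepting that, we should remember that Smad6 is itself a BMP target gene. Could the stimulus we added to read out signalling have produced the rise? Any induction common to both arms cannot create a difference between them. For BMP6 to explain this result, it would have to generate an extra amount of Smad6 equal to the entire control pool, selectively in the metformin cells, within half an hour.

Now we put the timings on the board. Smad1/5 phosphorylation builds over roughly 10 to 30 minutes, and transcription, RNA processing, export and translation all have to follow. Smad6 mRNA may be starting to rise at harvest, but a substantial gain in protein would usually take an hour or more. Metformin, meanwhile, has had a full day to alter the pool. The direction helps too: the metformin cells have half the phospho-Smad1/5, so we would expect less BMP-driven induction there. Any small contribution would, if anything, narrow the difference. Cells harvested without BMP6 would give us the basal effect directly, but we do not need them to interpret this comparison.

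So we report a 2.0-fold level of Smad6 protein relative to vehicle, a 100% increase, after 24 hours of 5 mM metformin and measured following 30 minutes of BMP6, with the spread across the three experiments. We make no correction for BMP6, and we do not divide by phospho-Smad1/5. Its halving is a separate result that fits with greater inhibition by Smad6, although showing that Smad6 causes it would require a knockdown.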